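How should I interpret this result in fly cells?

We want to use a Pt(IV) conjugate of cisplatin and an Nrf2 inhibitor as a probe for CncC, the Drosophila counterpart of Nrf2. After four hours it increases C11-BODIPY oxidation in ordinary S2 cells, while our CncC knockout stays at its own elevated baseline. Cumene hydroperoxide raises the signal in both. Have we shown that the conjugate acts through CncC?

So far, you have shown that the knockout does not respond at four hours. CncC regulates thiol metabolism, and your conjugate releases its cargo only after reduction. One deletion could therefore remove the target, lift the baseline, and delay release. The peroxide control tells you only that the dye can read higher.

What decides this is a time course in both lines, extending well past four hours. Quantify cellular platinum by ICP-MS to compare entry, and intact conjugate and liberated inhibitor by LC-MS to compare release. Platinum totals alone also count unopened prodrug. If entry matches but release lags, activation is impaired. If neither differs, CncC dependence is supported.

Alongside this, compare vehicle and conjugate with equimolar cisplatin, inhibitor, and their mixture. A knockout that responds to cisplatin, which skips reduction, suggests trouble getting the conjugate in or activating it.

Do not judge by glutathione content, whether low or normal, as cysteines on proteins can reduce Pt(IV) too. Reports on glutathione dependence are inconsistent and may not transfer to flies. Test it by measuring entry and release after buthionine sulfoximine treatment of parental cells.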